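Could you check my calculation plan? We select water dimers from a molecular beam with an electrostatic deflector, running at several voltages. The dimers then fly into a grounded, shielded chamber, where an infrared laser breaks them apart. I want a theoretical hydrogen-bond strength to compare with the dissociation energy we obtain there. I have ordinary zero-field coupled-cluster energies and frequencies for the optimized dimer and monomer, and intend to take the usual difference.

Go ahead with the usual difference. When a dimer sits in a strong field, its partners are stabilized individually too, so strength must be calculated against monomers in that same field, with the donor red shift serving only as support. Your dimers break apart inside a shielded chamber, after leaving the deflector, so both they and their fragments are at zero field.

Calculate D = 2E_monomer − E_dimer at the basis set limit. Then subtract the dimer's zero-point energy in excess of the two monomers' to compare with experiment. The same value applies at every deflector voltage.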